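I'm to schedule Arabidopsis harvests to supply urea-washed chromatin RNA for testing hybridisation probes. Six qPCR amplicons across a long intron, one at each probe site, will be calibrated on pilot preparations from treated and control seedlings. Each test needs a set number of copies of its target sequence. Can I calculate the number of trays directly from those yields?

Each yield could combine different molecules, and sums can hide opposing patterns. A neuron firing at opposite phases of a stimulus can average out as unresponsive. Here, slowly degraded excised introns might remain on chromatin and cancel the nascent gradient, making faster splicing look like altered initiation.

But that error requires inferring rates from the profile. I only need copies of each target, and an excised intron carrying that sequence counts as well as a nascent transcript does. The sum is the quantity I want.

I'll divide the required copies by the yield per tray at the least abundant site, separately for each condition, round up and book the harvests.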